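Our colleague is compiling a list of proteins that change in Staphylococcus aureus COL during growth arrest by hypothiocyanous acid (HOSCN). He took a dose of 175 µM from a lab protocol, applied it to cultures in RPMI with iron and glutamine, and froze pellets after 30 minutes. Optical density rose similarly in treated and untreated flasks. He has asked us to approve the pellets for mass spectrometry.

Establish an arrest in LB before paying for any proteomics. These pellets came from growing cells, so they cannot show what changes during a stall, although the cells may still have responded to HOSCN.

RPMI seems a sensible choice because it has little reduced thiol to consume oxidant. However, COL keeps growing there even at 250 µM. In LB, approximately 135–250 µM stops growth for an hour or two, after which it recovers. The reason is unsettled, and the evidence is limited to this strain.

He should split three independent LB cultures at OD540 0.5, add fresh, quantified, enzyme-free HOSCN at 0, 95, 135, 175, and 250 µM in equal volumes, and monitor them for four hours. New pellets should come from a dose that stalls growth beyond harvest without reducing viable counts below their starting level.

If host-like conditions are essential, he should first run his top dose in both media from the same batch. RPMI probably requires at least double the dose, which a dilute enzymatic stock may not supply.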